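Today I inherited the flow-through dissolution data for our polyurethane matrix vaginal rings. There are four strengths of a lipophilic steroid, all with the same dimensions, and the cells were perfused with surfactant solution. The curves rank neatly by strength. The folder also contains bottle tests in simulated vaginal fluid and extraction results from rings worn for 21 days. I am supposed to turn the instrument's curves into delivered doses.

Those tidy curves arise because fresh surfactant keeps carrying drug away, leaving the polymer in control. A worn ring sits in less than a milliliter of fluid. That can apparently saturate even while tissue absorbs drug, so above a threshold loading, delivery levels off. A single conversion factor would preserve differences that the body erases.

I'll overlay the bottle curves first and treat overlap as a warning. Since a closed bottle can saturate when the body doesn't, the extractions decide it. Similar milligrams lost at two strengths, with most drug still inside, would indicate a ceiling.

Next I'll fit each flow-through curve to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where burst P0 and pools A and B sum to the loading. Leaving those amounts alone, I'll divide α and β by (1 + γ) and solve for the γ matching mean loss at day 21. That means four separate solutions.

Saturation is an inference from limited evidence, so I'll also withhold a middle strength and see whether interpolating γ recovers its delivery.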